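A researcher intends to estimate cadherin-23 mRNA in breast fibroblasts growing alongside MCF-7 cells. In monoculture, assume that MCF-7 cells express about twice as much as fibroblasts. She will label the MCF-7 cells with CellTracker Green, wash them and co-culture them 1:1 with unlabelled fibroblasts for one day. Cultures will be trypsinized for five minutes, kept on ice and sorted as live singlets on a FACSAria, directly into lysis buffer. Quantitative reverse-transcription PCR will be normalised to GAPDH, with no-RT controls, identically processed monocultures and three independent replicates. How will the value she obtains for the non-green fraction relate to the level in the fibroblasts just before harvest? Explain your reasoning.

The main way your non-green fraction could mislead is by containing MCF-7 cells, through dye loss or attachment to fibroblasts. CellTracker Green is retained well over one day, however, and roughly one division leaves the cells far brighter than unlabelled ones. Singlet gating removes most pairs, and any remaining mixed pair would be green. Dye transfer would mostly exclude some fibroblasts rather than contaminate their fraction.

The small expression difference also protects you. With similar GAPDH content per cell, 5% MCF-7 contamination would raise the value by only about 5%. A spurious 50% increase would require about half the RNA to come from MCF-7 cells, which is implausible with well-separated populations.

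Harvesting could alter transcripts, but five minutes in trypsin followed by ice and direct lysis leaves little opportunity. Trypsin cleaves surface protein, not the mRNA being measured, and the identically processed monocultures cover shared handling effects.

The value should therefore closely reflect the fibroblasts' cadherin-23 mRNA, relative to GAPDH, just before harvest. It need not equal the monoculture value, and a clear difference can reasonably be attributed to co-culture, provided GAPDH is stable. Setting gates with the monocultures and reanalysing a small aliquot sorted into buffer is sufficient to confirm purity.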